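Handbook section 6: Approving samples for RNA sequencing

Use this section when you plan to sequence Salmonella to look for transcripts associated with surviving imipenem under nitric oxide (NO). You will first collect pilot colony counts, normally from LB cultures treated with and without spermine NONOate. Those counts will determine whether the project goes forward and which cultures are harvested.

1. Pilot in both minimal E salts with 0.4% glucose and LB with 4% glycerol. An NO dose that scarcely protects in rich broth can spare most cells in minimal medium, so LB alone could wrongly end the project. This is known in one Salmonella strain and one E. coli strain, so test yours.
2. Grow and treat log-phase cells in the same medium. Stationary-phase Salmonella largely escapes imipenem anyway.
3. Run untreated, 750 µM donor, 12.5 µg/ml imipenem and combined arms. These separate protection from donor toxicity, which calls for a smaller dose.
4. Include 50 µM CCCP with and without imipenem in LB. Troubleshoot if killing or CCCP protection is missing, since the pilot is then uninterpretable.
5. Compare fractions surviving at 2.5 hours within each medium, because baseline killing may differ. If only CCCP protects, verify NO delivery before cancelling.
6. Harvest where protection is clear, so that the samples contain the phenotype. Keep LB if both media work. If only minimal medium works, use it and name it on the submission.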